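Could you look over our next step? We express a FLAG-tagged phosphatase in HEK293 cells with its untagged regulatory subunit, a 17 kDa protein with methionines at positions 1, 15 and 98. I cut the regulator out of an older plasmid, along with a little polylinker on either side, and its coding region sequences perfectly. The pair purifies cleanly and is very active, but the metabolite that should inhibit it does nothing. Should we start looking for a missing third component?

First establish that your regulator has its N-terminus. Leftover polylinker ahead of a correct coding region may shift initiation downstream. Starting at methionine 15 would remove 14 residues, about 1.5 kDa at 0.11 kDa each. That product could dominate, bind the phosphatase and purify well while failing to regulate it.

Reclone with a forward primer carrying only a clamp, the cloning site, a Kozak element and the start of the coding region. Keep the native second residue and add no N-terminal tag. Also make a control beginning at methionine 15, and sequence both from the promoter through the downstream junction.

Run the old, new and control complexes together on a gel that resolves 1–2 kDa. An intact regulator gives one band above the control. Settle doublets or close calls by mass spectrometry. Then measure specific activity and metabolite dose response for all three and for the phosphatase alone.

Many leaders are harmless, so yours may be too. Look for a third component if a demonstrably intact complex still ignores the metabolite.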